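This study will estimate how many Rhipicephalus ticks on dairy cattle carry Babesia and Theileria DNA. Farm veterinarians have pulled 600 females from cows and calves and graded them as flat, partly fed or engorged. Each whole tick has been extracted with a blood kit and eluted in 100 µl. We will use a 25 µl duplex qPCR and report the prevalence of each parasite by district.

All extracts will be tested undiluted at 2 µl per reaction, in duplicate. Loading 10 µl would seem more sensitive, but ticks taken from hosts can inhibit qPCR even when flat and kit-purified. Affected reactions typically fail outright while the rest give normal Cq values, so prevalence would be understated without warning.

Before the main run, we will validate the volume on 40–50 test-negative extracts covering all feeding stages. Unfed colony ticks will not be substituted. We will spike the master mix with 10,000 copies of each target per reaction and test every extract at 2, 5 and 10 µl beside a spike-only control.

We will check Cq and count complete failures separately for Babesia and Theileria, because one target can amplify while the other fails. Only a volume with no failures will be accepted, going below 2 µl if necessary. Zero failures among 50 extracts gives an upper 95% limit of about 3/50, or 6%. Negatives obtained at larger volumes will be retested before prevalence is calculated.

The evidence comes from Ixodes and is mixed between labs, so this validation will also show whether the problem affects our material.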